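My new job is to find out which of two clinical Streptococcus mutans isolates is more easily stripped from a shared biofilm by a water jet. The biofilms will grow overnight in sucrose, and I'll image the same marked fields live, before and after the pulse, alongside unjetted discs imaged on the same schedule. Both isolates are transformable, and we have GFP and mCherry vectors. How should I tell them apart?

Photobleaching could pass for removal, but the unjetted discs will measure that loss, so I can set it aside.

What bothers me more is that I must alter the things I'm comparing in order to recognize them. If each gets its own alteration, I can't separate what it does naturally from what I've made it do. Nor would harmlessness in one prove harmlessness in the other.

A jet acts on structure, and a protruding mound may detach quite differently from a flat sheet. If my label turns one isolate into mounds, I could rank the two backwards, though I can't predict whether mounds would go first or last.

And an mCherry construct can do just that to one clinical S. mutans isolate while another looks the same in either color. The evidence is only qualitative, and the cause is unknown, so I have no grounds to ban red or to trust green. Normal growth and biomass wouldn't tell me that the shape was preserved.

I'll therefore make all four combinations of isolate and reporter. Before any jetting, I'll grow them singly with the two parents on three independent occasions, counterstain everything in a third channel, and take five stacks per sample. Any strain consistently beyond its parent's replicate scatter in coverage, aggregate size or thickness is out. I'll mix a passing red and green pair 1:1, or change the reporter or vector if there isn't one.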